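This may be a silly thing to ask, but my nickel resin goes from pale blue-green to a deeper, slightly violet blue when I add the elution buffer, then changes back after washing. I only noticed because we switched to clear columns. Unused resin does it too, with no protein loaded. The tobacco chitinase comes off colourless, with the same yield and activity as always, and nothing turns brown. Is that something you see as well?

Yes, that's normal for nickel resin. Imidazole in the elution buffer replaces the water molecules bound to the nickel, which shifts the colour towards a deeper violet blue. Washing removes the imidazole and the pale blue-green returns. No protein is needed, which is why unused resin does it too.

With your yield and activity unchanged, carry on as usual. The clear columns even give you a handy way to watch the elution front move down the bed and judge when to collect.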